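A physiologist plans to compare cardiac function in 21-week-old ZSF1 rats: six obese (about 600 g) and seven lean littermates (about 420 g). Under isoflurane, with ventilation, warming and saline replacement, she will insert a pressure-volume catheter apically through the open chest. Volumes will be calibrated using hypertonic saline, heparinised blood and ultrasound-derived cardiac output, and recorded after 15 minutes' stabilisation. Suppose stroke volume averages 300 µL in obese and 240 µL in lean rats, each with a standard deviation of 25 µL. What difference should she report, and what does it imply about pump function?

The measured volume begins as blood ejected to supply a particular body. The catheter records conductance, the blood calibration converts this to volume, hypertonic saline removes the contribution of surrounding tissue, and ultrasound output sets the stroke volume scale. A thicker obese ventricular wall could alter parallel conductance, but that is calibrated individually and mainly affects the volume offset, which cancels in stroke volume. Anaesthesia and opening the chest lower output in both groups, and with fluid replacement are unlikely to create a 25% gap.

The absolute difference is therefore credible. It is 60 µL, with a standard error of about 14 µL and a 95% interval of roughly 29–91 µL.

That blood, however, supplies an animal 43% heavier. Scaling by body surface area, proportional to mass to the two-thirds power, predicts a stroke volume about 27% greater, or 304 µL from the lean value of 240 µL. This is almost exactly the observed 300 µL, so size can account for the whole difference. Dividing by mass instead gives 0.50 against 0.57 µL/g, making the obese rats look about 12% worse, but this overcorrects because fat needs relatively little flow. Tibial length would leave most of the excess in place because it barely reflects the added tissue being perfused.

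She should report that absolute stroke volume is 60 µL, or 25%, higher in obese rats, but essentially identical when indexed to surface area, at about 1–2% lower. The larger stroke volume fits the larger body and does not demonstrate better pump function, nor does the equal index establish a healthy heart. Function should be judged from ejection fraction, end-diastolic pressure, the relaxation time constant and, with caval occlusion, preload-recruitable stroke work and pressure-volume relations using indexed volumes.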